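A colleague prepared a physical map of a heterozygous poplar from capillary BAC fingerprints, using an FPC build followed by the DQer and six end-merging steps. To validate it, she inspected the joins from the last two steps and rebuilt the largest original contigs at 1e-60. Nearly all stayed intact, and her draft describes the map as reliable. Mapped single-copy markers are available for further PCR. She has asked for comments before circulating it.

Fingerprint contigs grow from shared band sizes, which can reflect either real overlap or repeated sequence. When repeats connect unrelated regions during the initial build, the match may be very strong, while surrounding clones fit poorly and become questionable (Q). Stricter cutoffs, including the DQer's, often leave this arrangement untouched.

Neither of her checks therefore excludes chimeras. The merge inspection looks too late in the process, and most such joins can withstand 1e-60.

The main revision is to tabulate the percentage of Q clones in every final contig and investigate from the top, starting above about 20% or double the map average. Tiny contigs with one Q can wait. Contigs with linkage-group conflicts should be added.

She should then type markers on several clones from each part. At least two clones assigned to each of two chromosomes establish a chimera, whereas one discordant clone calls only for removal or reassignment. After splitting, each piece should map to one region.

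Evidence for this ranking is limited and inconsistent across laboratories. She should type random low-Q contigs too, and broaden the search if they prove similarly faulty.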